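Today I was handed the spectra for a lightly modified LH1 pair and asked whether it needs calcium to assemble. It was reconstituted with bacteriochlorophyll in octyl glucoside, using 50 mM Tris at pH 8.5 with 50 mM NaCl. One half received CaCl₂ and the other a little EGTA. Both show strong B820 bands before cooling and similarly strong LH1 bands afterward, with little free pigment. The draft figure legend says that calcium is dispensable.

These bands arise when polypeptides bind pigment and associate, shifting its absorption to longer wavelengths. Salt can suppress that process in a fragile construct, so an empty calcium-free spectrum at this ionic strength, about 0.065 M, would send me back to test near 0.02 M. But my calcium-free half assembled strongly, so there is no missing signal for salt to explain. I will compare LH1 relative to free pigment as usual, note the peak positions separately, and approve the legend with the buffer stated. I see no need to repeat the experiment.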